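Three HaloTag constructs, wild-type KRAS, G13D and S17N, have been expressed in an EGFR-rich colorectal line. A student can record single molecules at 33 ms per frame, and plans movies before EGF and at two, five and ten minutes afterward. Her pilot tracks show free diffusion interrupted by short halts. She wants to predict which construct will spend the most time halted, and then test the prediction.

A track records motion, so a halt can come from any slow binding partner. Ranking by activity counts effectors but overlooks activators.

Divide the tracked time t among free, SOS1-bound and BRAF-bound states, with shares pᵢ. If state i is trapped for a fraction fᵢ of its time, it contributes tpᵢfᵢ. Summing and dividing by t gives the rough prediction:

T = p_free f_free + p_SOS1 f_SOS1 + p_BRAF f_BRAF.

After EGF, expect SOS1 to be trapped nearly half the time and BRAF about a quarter. Neglecting the free term gives T ≈ p_SOS1/2 + p_BRAF/4, so time on the activator counts double. S17N binds effectors poorly but holds exchange factor about five times more tightly than wild-type does. If G13D halts mainly on effectors, S17N overtakes it with just over half as much bound time. The likely order is S17N, G13D, then wild-type.

She can test this as follows.

1. Track SOS1 and BRAF under identical stimulation to estimate their f values, and use starved wild-type as the low reference.
2. Image below one molecule/µm² and compare matched times, since wild-type can peak at two minutes and subside by five.
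3. Start with tracks of ten frames or more, a 50 nm radius and at least five frames of residence, checking these against localization precision. Report trapped time over tracked time, event frequency and zone size.
4. Separately score molecules as immobile when their 200 ms diffusion coefficient is below the 95th percentile for glass-fixed fluorophores.
5. Compare zone size distributions, expecting slightly larger zones for SOS1 and S17N. Durations distinguish little.
6. Measure GTP loading by pull-down, and compare area-normalized, two-color KRAS–SOS1 pair distances against an inert membrane protein.

The order is not consistent across laboratories and may vanish with weak SOS1 recruitment. She should verify recruitment in her line and deplete SOS1 before naming it as the cause.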